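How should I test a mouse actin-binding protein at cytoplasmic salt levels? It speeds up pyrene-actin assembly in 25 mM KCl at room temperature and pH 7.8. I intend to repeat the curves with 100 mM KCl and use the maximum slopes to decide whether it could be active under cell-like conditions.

An assembly rate at a given salt level also depends on the other conditions. Activated talin and vinculin stop nucleating by 75 mM KCl at 20 °C and pH 7.8, yet strongly stimulate polymerization in 100 mM at 37 °C and pH 7.0. That recovery isn't established for other regulators, so test yours. Run 100 mM KCl, 37 °C and pH 7.0 together, keep your present assay as an activity control, and give each an actin-only baseline. If the warm reaction shows stimulation, work there. If only the control does, report activity detected only in low salt.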